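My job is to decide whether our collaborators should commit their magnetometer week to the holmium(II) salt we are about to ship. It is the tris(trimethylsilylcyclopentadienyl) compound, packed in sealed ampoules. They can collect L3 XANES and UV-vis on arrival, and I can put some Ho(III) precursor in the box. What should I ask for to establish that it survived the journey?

I can't ask for a 7–8 eV drop in the white line. That belongs to an added 4f electron, and ours sits in 5d. Intact salt will lie only about half an electronvolt below Ho(III) and could easily be written off.

What I need is the second derivative near 8073 eV. The precursor has an extra minimum there that reduction removes, perhaps because a 2p→5d transition slips under the white line. I'll request salt, precursor and a 1:1 mixture, whose minimum will be weaker. All three need the same foil, grid and smoothing. I'll also specify an unfocused beam, vacuum and 8–100 K, or we might blame the courier for beam damage.

A partly spoiled sample could still show no minimum, so I want air-free UV-vis before and after the scans as a rough measure of survival. Last, they should expose a scanned portion to air and confirm the 0.5 eV rise. Only if that also produces the minimum can I use it as a rough test for a leaking ampoule.

With no minimum and both controls in agreement, I'll tell them to book the magnetometer.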